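An interaction can be propped up by what lies around it, and may sag when tested without those props.

Peptides shown to T cells offer one example. Cutting away residues just outside the binding core can reduce stimulation, and plain glycine spacers restore only some of it. The native flank possibly stabilises binding to the presenting protein.

Gene regulation offers another. Normal EWS/FLI protein activates transcription from a short DNA repeat alone, whereas a mutant can need the surrounding promoter, possibly for assistance from other proteins. A healthy control thus hides the test's unfairness.

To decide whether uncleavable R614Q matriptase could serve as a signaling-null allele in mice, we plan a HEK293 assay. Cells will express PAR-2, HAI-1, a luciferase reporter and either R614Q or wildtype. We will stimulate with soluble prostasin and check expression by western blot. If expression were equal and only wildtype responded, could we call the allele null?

The stimulus has been removed from its normal location, and a weakened partner may feel that loss when a robust one doesn't.

- Free prostasin matches the clipped peptide or bare repeat.
- Membrane attachment matches the flank or surrounding promoter.
- R614Q matches the EWS/FLI mutant.
- Wildtype matriptase matches the reassuring control.

Activity would be underestimated, and a mouse line built on a mistaken premise.

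R614Q is no null. Despite failing with soluble prostasin, it signals about as well as wildtype alongside the active, membrane-anchored form, with anchorage the likely but unproven reason. Before planning any animals, cotransfect 100 ng each of full-length prostasin, matriptase, HAI-1 and PAR-2 plasmids in 24-well format. Include catalytically dead S805A, which should stay near background while R614Q rises.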